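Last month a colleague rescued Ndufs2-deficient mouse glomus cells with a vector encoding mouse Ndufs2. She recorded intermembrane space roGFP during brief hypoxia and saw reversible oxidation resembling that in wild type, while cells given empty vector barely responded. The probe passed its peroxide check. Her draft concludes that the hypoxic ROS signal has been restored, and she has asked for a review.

The vector encodes the missing mouse subunit, so this rescue rebuilds native complex I. An intermembrane trace can mislead when a different enzyme, such as matrix-facing yeast NDI1, takes over and changes where ROS arises. That situation calls for a matrix recording. Here, electrons pass through the original enzyme in its original orientation, and no new source has been introduced.

Her usual readout is appropriate. She should report the hypoxic change in background-subtracted F400/F484 for each group, show the recovery and peroxide check, and keep her conclusion.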